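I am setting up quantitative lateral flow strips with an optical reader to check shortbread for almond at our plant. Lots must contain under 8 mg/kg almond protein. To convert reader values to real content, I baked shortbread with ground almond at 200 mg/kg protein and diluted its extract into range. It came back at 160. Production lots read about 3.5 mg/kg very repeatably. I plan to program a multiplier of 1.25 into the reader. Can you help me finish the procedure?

Leave the multiplier out for now. Strips depend on extraction and antibody binding just as ELISA does, and trace allergen in baked food may be recovered only half as well as abundant allergen. Diluting a rich extract does not reproduce baking and extracting a trace. Your lots would display 4.4 mg/kg, yet exceed 8 if recovery is under about 44%. Hold them, however repeatable they are.

There is little direct evidence for almond or strips, so build the conversion from your own shortbread. Blend almond into a dilute flour premix and bake batches at zero and near 4, 8, 16 and 40 mg/kg, dividing added protein by weight after baking. Test several extracts per batch alongside production samples.

Tabulate mean readings against true contents. A multiplier is justified only where their ratio is steady. Elsewhere, convert a reading y using the rows on either side: content = c_low + (y − y_low)(c_high − c_low)/(y_high − y_low). Do not extend this below the lowest almond batch.

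Verify with separately made 8 mg/kg shortbread, and accept only lots reading beneath it by more than the measurement uncertainty.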